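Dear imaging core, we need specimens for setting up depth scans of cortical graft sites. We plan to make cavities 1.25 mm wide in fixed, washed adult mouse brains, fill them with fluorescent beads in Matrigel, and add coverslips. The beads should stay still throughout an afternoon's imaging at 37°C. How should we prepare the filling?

Loading up on one ingredient to guarantee a step can hamper whatever must follow. Extra Cas9 cutting sites, for example, break DNA more reliably but can block its repair, probably because the enzyme lingers. In living cortical grafts, rich Matrigel can give poorer fill than one part to four of medium, perhaps by restricting cell spreading, though results are mixed and grafters should check their own ratios.

That problem needs tissue that has to grow. Your brains are fixed and your beads only have to stay put, so make an ordinary firm gel. Stir the beads into cold, nearly undiluted Matrigel, keeping protein above 4 mg/mL. Fill with chilled tips, leave for 30 minutes at 37°C in a humid box, and cover.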